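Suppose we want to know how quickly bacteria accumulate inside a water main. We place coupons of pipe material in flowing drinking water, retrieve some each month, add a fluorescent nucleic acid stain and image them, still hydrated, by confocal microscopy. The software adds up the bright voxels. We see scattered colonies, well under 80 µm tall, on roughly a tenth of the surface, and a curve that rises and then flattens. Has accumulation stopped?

That curve alone cannot tell us. Adding up voxels assumes that a colony lights up all the way through, yet large ones may show only a rind, probably because dye enters poorly. The more a colony grows, the more we miss, and a severalfold increase can pass for a plateau. You might think so sparse a film is safe, but the dye has to get into each colony, however much bare pipe surrounds it.

So we do two things. At every sampling, we view the biggest colonies from the side, in XZ and YZ, looking for dark centres. We also cut each coupon in two, image one piece, and sonicate and scrape the other to measure cell counts or intracellular ATP. Concentration times pooled volume, divided by sampled area, gives the amount on the wall.

When that amount climbs and the colonies look hollow, we take our trend from it and treat biovolume as a minimum. Remember that a dark centre could also be a real cavity or lost light. That is why we need the second measurement.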